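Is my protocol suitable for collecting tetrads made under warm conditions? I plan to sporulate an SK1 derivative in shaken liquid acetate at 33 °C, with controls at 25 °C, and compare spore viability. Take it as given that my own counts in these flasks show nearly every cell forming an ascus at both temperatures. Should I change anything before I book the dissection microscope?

Nearly every cell forms an ascus in your own flasks at 33 °C, and that settles the choice of protocol.

The usual worry with warm sporulation is that, close to a strain's upper limit, agitated liquid acetate can give almost no asci even though most cells would sporulate on acetate plates. Someone with a nearly empty count could wrongly decide that meiosis is impossible there. That person should pregrow in YPD and give the cells ten days on plates, controls included. Your counts show that you have no such shortfall to fix.

When you score the cultures, count at least 200 cells twice and record four-spored asci separately, because a high overall efficiency can include plenty with only one or two spores. Then dissect about 24 tetrads from each temperature. Heat reduces spore viability in some strains, so your comparison is worth making even with abundant asci, though it will describe complete tetrads only.

Keep both temperatures in liquid, handled identically, and book the microscope.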